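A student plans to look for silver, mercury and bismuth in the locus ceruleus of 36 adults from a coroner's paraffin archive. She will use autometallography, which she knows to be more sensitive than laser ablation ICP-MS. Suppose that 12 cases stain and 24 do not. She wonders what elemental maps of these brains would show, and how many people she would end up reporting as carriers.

Question 1. How many of the 24 unstained cases should she expect to map positive?

Answer. As a rough guide, she should expect a dozen or more, most often for silver. Greater sensitivity does not make the stain a reliable screen. Chemical form is one possible explanation, and differences in sampling, resolution and scoring are another.

Question 2. Will maps identify the metal in the 12 stained cases?

Answer. Some may map none of the three, and positive maps supply only candidates. Even where silver alone appears, the grains could contain mercury below the mapping limit. To test for silver, she should strip it from an adjacent section with potassium cyanide, under cyanide safety procedures, and repeat the stain. Grain loss supports silver, whereas persistence points to mercury or bismuth.

Question 3. Is 12 likely to be her final count?

Answer. No, she should expect more. She should stain and map all 36, comparing the same side on adjacent sections, and count the cases detected by either method.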